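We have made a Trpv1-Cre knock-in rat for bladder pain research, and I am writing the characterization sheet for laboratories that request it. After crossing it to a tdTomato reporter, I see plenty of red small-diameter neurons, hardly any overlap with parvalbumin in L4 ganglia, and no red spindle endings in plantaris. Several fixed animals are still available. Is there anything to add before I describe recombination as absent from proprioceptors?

Yes, add the trunk. In mice, Trpv1 is active prenatally in a subset of proprioceptors that innervate back muscles and synapse in the median motor column. Limb proprioceptors follow another genetic program, so a clean plantaris cannot vouch for them all. Back-type cells are also scarce in mouse L3-L4 ganglia, at about one proprioceptor in ten, compared with six in ten at mid-thorax. Your rat may differ, so map it directly.

Start with T6-T9 ganglia. Divide the number of red neurons positive for both parvalbumin and Runx3 by all neurons positive for both, and report this separately from the lumbar value.

Then stain erector spinae for VGLUT1 and neurofilament, and count spindles and tendon organs with and without red endings. Treat plantaris identically.

Finish with VGLUT1 and ChAT on thoracic and lumbar cord, comparing red VGLUT1 boutons on median and lateral column motor neurons.

Rely on the reporter throughout, because adult TRPV1 protein does not record past expression. If the back pathway is labeled, warn users that crosses to ablation or silencing lines could affect it.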